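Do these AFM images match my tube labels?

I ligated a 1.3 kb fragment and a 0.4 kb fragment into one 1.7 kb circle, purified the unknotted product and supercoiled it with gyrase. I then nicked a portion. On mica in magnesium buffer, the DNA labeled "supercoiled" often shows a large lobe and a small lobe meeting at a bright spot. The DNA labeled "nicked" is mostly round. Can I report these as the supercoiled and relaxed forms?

Best answer: A quick glance might mistake those two lobes for interlocked rings and lead you to swap perfectly good labels. Small right-handed catenanes can indeed look more bunched after nicking. Their interlinking promotes a positive loop that negative supercoiling would otherwise resist, and magnesium-treated mica leaves few plectonemes to make the supercoiled form compact.

Your fragments, however, were joined into one circle. It has no partner ring to induce that loop, and the lobes are what you get when a single duplex crosses itself. Round molecules in the nicked tube and crossed ones in the gyrase-treated tube are just what you should expect.

Go ahead and report them that way. Trace the path through both lobes and check that it is within about 7% of the expected length, which is roughly 580 nm. Then give the distribution of self-crossings for each tube. State the deposition buffer too, and avoid converting crossings directly into superhelical density, since adsorption can move much of the linking deficit into twist.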